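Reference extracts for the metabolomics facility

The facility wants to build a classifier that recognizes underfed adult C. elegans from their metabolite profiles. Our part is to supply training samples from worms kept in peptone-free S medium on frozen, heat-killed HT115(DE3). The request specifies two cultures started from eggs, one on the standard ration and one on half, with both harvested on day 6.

1. Start both cultures on a proven full ration. Halving this food can arrest larvae as dauers, so the classifier could learn developmental stage instead of diet. Live bacteria allow much greater dilution, though both margins are known only from practical experience.
2. Reserve larval restriction for rations on which trial eggs have reached adulthood with the same food batch, because normal growth doesn't imply surplus food.
3. Confirm adulthood at about 72 hours, since adults cannot enter dauer.
4. Wash, divide between full and half rations, and harvest both adult groups on day 6.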